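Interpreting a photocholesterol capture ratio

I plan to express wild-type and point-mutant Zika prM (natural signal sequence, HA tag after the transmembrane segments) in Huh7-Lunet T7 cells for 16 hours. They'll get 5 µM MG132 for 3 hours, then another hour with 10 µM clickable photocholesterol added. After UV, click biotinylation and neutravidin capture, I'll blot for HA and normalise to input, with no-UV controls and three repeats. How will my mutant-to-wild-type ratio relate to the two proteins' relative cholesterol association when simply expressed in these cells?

The HA tag sits just after the transmembrane segments, which help keep prM in the endoplasmic reticulum. That deserves a thought, because the ER is relatively poor in cholesterol, and a protein diverted to the Golgi or plasma membrane could label differently simply through its surroundings.

However, targeting is directed by the natural signal sequence, and the membrane anchors remain intact. HA is only nine residues long and is not a recognised sorting signal. Both proteins also carry it in the same position, so it would have to reroute them substantially, or one more than the other, to spoil the comparison. Nothing here suggests that.

Your ratio should therefore be a reasonable estimate of their relative cholesterol association. The probe crosslinks to protein it is touching during illumination, neutravidin recovers that labelled fraction, and dividing by input corrects for unequal expression. The four hours of MG132 are shared and follow a much longer expression period. That treatment would matter chiefly if it rescued a large misfolded pool of one variant, which would show as a disproportionate rise in its input compared with untreated lysate.

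For each repeat, subtract the no-UV capture signal, divide by input, and then divide the mutant value by the wild-type value, keeping all bands within the linear range. A ratio near 1 means no detectable difference. A reproducible ratio of 0.4, for example, means that the mutant is labelled about 40% as efficiently per molecule, supporting reduced cholesterol association.

Treat this as a relative measure of contact with the probe, which does not give a binding constant. Even complete loss of a specific site is unlikely to take the ratio to zero, because any transmembrane helix makes some incidental contact with nearby sterol.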